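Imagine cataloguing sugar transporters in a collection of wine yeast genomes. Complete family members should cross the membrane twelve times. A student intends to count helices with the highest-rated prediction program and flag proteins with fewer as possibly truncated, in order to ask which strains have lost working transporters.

1. Why might the rating mislead?

It averages across families. Some highly rated programs miscount roughly half of one group of human GPCRs, so these transporters deserve checking too.

2. Could another lab's recommendation settle the choice?

No. Rankings can reverse between labs. Before relying on one program, run several on well-characterized sugar transporters through your own pipeline.

3. What should the student use meanwhile?

The student should take curated annotations where the sequences match, and count the rest with a consensus constrained by experimental evidence, such as CCTOP.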